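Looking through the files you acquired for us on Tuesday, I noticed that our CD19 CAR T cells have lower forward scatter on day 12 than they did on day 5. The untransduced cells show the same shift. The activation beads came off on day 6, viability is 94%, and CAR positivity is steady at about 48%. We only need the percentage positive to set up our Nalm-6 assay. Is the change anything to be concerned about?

No, that's normal. T cells enlarge after bead activation and are near their biggest around day 5, then shrink as they rest once the beads are off. The same shift in the untransduced cells, 94% viability and steady CAR expression all fit a healthy culture.

Just make sure the scatter gate includes the smaller cells, and set the CAR gate against the day 12 untransduced sample. At 48% positive, you need about 2.1 total T cells per CAR-positive effector, so roughly 104,000 for 50,000 Nalm-6 at 1:1. Match the total T cell number in your untransduced wells and go ahead.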